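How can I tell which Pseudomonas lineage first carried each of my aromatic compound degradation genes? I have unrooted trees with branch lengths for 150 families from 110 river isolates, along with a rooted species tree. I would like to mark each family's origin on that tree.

Origins depend on gene tree roots, so settle those first. Simply taking the cheapest reconciliation is risky: tree errors mislead it, and extensive transfer shifts roots toward the leaves. Apply minimal ancestor deviation rooting, which tolerates both if rates are roughly clocklike, then reconcile and count transfers. Keep that root above approximately 0.05 transfers per leaf (0.1 for virtually error-free trees). Below that, prefer parsimony roots with loss/duplication/transfer costs of 1/2/5, which outperform 1/2/3 even when genes move often. Whether those costs also improve inferred origins is unestablished, so check your assignments under both.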